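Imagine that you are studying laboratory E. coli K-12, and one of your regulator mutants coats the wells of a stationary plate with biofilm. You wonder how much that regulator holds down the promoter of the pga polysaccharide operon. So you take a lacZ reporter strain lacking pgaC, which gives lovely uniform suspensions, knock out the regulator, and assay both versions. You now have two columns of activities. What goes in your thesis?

Neither column, yet. You assumed that losing pgaC cancels out, but two mutations can interact. A regulator can seem to repress twofold in cells unable to make the polysaccharide, yet barely matter in cells that can. We have little evidence on how often that happens, so find out for yours. Make the same reporter pair with pgaC intact, grow them in those stationary wells, and thoroughly disperse everything, including the attached cells. Mutant over wild type from that pair, with a confidence interval, goes in your thesis. Your original pair, grown alongside, tests for interaction.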